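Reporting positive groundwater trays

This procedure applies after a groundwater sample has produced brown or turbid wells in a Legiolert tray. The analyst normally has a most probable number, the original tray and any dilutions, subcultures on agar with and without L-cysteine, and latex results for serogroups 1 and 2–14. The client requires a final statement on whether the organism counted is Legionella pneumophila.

1. Read the plates and latex together. Enter typical colonies with slow, sparse cysteine-free growth and no agglutination as "presumptive L. pneumophila, identification pending." Both conventional checks can reject the same true isolate, and persistent growth on subculture does not exclude it.
2. Pellet 1 mL of well fluid for two minutes at 13,000 × g, take it up in 200 µL of water, and hold it at 95°C for ten minutes. Add 1 µL per 10 µL mip qPCR. This identifies the species regardless of nutrition or latex reactivity.
3. As an alternative, or when results conflict, perform MALDI-MS in duplicate. At least one score must exceed 2.00. An unidentified spectrum settles nothing.
4. Confirm on either identification. If neither succeeds, examine other positive wells and dilutions before declaring a false positive, because one well may mislead.
5. State atypical findings beside the species name, particularly where a prescribed method requires cysteine dependence.

Knowledge of these isolates may rest on a single strain, so never confirm from the pattern alone. Leave untested cases presumptive.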